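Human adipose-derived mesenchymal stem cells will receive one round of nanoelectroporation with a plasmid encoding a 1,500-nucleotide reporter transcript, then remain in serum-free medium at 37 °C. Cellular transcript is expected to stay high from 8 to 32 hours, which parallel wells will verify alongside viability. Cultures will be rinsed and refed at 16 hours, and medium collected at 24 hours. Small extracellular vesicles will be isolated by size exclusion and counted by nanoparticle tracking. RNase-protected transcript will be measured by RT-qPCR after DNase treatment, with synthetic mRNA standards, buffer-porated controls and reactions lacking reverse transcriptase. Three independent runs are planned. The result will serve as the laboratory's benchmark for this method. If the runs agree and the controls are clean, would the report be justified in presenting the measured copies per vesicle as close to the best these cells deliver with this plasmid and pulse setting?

The controls make the measurement itself credible. Residual plasmid could masquerade as transcript, but DNase treatment and reactions lacking reverse transcriptase address that. Size exclusion and RNase remove most free RNA, while the viability wells would expose substantial cell death. Nanoparticle tracking counts some particles that are not vesicles, although serum-free medium keeps that background modest.

The harder matter is the word "best." Rinsing at 16 hours discards everything released until then, so the sample represents only hours 16 to 24. Can those eight hours stand for the peak? The supporting argument is that cellular transcript stays high from 8 to 32 hours. However, that establishes only that cargo is available. Copies per vesicle also depend on how efficiently it is packaged and on how many empty vesicles are released alongside the loaded ones.

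Neither is likely to be constant after a single poration. Membrane injury and calcium entry provoke repair and vesicle release, and the response subsides as cells recover. Between 8 and 16 hours, abundant transcript may coincide with the remainder of that response, and those vesicles would go out with the rinse. The later harvest could then understate peak loading considerably while the cells remain full of transcript. Alternatively, an early surge of empty vesicles could dilute the ratio and favour a later harvest. Three agreeing runs cannot distinguish these cases, because each repeats the same interval.

An understated benchmark would carry forward, making later protocols look like improvements merely because they collected at a better time. An earlier peak is plausible, although its existence and size cannot be established from this design.

The report would therefore not be justified in calling the value close to the best, and should describe it as copies per vesicle released between 16 and 24 hours. Before any stronger claim, the same cultures should be harvested over successive eight-hour intervals from poration to 32 hours, with copies and particles reported for each.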